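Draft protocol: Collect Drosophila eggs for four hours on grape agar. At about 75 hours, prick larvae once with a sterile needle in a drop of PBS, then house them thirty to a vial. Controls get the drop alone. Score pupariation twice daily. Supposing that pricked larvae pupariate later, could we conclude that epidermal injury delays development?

Comments: This assumes that breaching a wall harms only the wall. When there is pressure behind it, whatever lies inside may be forced through. Early third instars pricked in PBS regularly extrude gut and fat body, both of which support growth. Their damage could lengthen the delay, and you would credit it all to the epidermis.

Wounding under mineral oil keeps these organs in, although the evidence is qualitative and the mechanism untested. Revise as follows.

1. Place larvae in 50 µL of mineral oil on about eight layers of parafilm.
2. Puncture abdominal segment 7 or 8 laterally, with the site submerged.
3. Hold wounded and control larvae in oil on ice for ten minutes.
4. Discard any with protruding tissue, and move the rest to fresh food.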